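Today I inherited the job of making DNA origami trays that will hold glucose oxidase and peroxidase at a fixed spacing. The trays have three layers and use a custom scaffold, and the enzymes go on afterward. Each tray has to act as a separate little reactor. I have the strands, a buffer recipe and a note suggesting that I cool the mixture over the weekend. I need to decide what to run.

Three layers needn't mean slow folding. The trays could finish within hours, possibly above 60 °C, and then spend the weekend sticking together. I'll let scattered light tell me, since particles brighten as they gain staples. After denaturing, I'll drop one degree every half hour, marking the steps with strong rises and timing their plateaus. Production will use 15 minutes at 67 °C, only those holds, and a fast drop to 4 °C. I can't assume this scaffold behaves like others, and clumps also scatter, so I'll verify with a gel and micrographs.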